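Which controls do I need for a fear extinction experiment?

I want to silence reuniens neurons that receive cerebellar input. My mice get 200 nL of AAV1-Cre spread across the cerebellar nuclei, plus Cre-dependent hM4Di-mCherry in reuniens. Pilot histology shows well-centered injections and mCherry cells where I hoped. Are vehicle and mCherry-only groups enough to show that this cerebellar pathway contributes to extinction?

Most people verify placement and run those two controls, but none of this establishes where the Cre came from. AAV1 can infect parabrachial neurons from a well-centered cerebellar injection, probably by running down the superior cerebellar peduncle. They project to reuniens, so you could get a real behavioral effect by silencing the wrong pathway's recipients. Larger volumes appear to raise the risk.

Settle the anatomy before training any animals. Immunostain your pilot brains for Cre across the full ipsilateral parabrachial nucleus, external lateral part included. Using one set of microscope settings, see whether its nuclei resemble the bright injection core, suggesting infection, or the weak transsynaptic cells of ventrolateral thalamus. Make substantial infection an exclusion criterion, scored blind to behavior.

Next, try smaller, dorsal injections. If reuniens labeling comes and goes with parabrachial infection, be suspicious, although small injections can also miss true targets. Evidence here is thin, and no volume is known to be safe. Finally, put a retrograde tracer in reuniens and look for cerebellar nuclear somata before building the experiment on this projection.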